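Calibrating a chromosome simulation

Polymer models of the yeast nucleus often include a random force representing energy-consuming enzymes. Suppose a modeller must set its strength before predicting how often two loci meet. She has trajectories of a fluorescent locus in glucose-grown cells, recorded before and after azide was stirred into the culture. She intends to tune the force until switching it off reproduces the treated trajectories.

This calibration risks building the dosing procedure into the model. Stirring azide into a culture produces roughly double the slowing seen when cells are first washed without sugar. Stronger cytosolic acidification is the likely, though unproven, reason. She should compare both routes in parallel, giving the second sample five sugar-free washes before glucose and the same azide dose. After 30 minutes, she should measure mobility, ATP, cytosolic pH and volume. If sorbate titrated to the same cytosolic pH reproduces the slowing with little ATP loss, those trajectories cannot determine the force.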